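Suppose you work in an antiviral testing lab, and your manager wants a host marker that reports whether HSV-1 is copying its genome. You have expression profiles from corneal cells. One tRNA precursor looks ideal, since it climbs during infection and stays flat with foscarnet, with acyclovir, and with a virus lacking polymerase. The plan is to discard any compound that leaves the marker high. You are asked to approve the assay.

Before you sign, ask what else those three controls have in common. They all leave the cell with few templates and therefore little viral RNA. Your marker might be reporting expression. In that case, you could throw away a compound that stops replication while leaving transcription high.

So challenge the marker with a virus in just that state. An ICP4 mutant cannot replicate, yet it pours out immediate-early RNA. Notice that an earlier block can leave more RNA than a later one.

Put it alongside your original conditions and mock. Take equal total RNA, add spike-ins before ribosomal depletion, and check that rRNA holds steady. Then compare viral reads per million spike-in reads. Total reads make a poor denominator, since these viruses shut off the host unequally.

If the marker rises, a northern blot agrees, and qPCR finds no genome amplification, reject it as a specific replication readout. You can decide that without proving that RNA amount drives it. If it stays flat and viral RNA is also low, your assay is still unvalidated.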